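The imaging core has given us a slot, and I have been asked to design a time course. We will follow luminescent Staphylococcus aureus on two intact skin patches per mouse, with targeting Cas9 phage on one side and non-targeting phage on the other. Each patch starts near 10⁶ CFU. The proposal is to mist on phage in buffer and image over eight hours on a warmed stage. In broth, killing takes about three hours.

Using a camera doesn't change what the bacteria must do. They have to express the injected Cas9 and guide, probably while staying hydrated, and a mist may be gone in 15 minutes or less on warm skin. The two curves could overlap even with a good phage.

I'll spread the doses in hydrogel instead. For 500 particles per cell, each patch gets 10 µL at 5 × 10¹⁰ per mL, freshly mixed with 40 µL of sterile, antimicrobial-free gel. Both sides get identical layers, kept apart and left wet, and extra mice get gel alone. I need to verify that the gel spares phage and bacteria and lets the light through.

A pilot will show whether moisture outlasts the three-hour killing time. If it doesn't, all patches get a clear, non-absorbent cover.

Light also reflects metabolism, so I'll finish by plating skin and covers, then average the within-mouse differences in log₁₀ CFU, non-targeting minus targeting. The case for gel rests on little evidence, so I'll also give some mice both phages in buffer to check it.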